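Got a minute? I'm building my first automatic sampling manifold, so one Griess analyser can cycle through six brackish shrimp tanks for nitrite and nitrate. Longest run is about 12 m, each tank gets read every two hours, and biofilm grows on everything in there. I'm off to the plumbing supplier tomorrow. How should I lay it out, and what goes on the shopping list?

I'd give each tank its own continuously flowing loop, with a short branch to a valve beside the analyser. Biofilm changes nitrite and nitrate in standing water, so keep the long runs moving and return each to its own tank.

A 12 m run of 6 mm bore holds about 340 mL, so 1 L/min refreshes it in roughly 20 seconds. Feed the six branches into a small, self-draining overflow cup. Open one valve, flush for two minutes, then let the analyser draw through a filter. You have 20 minutes per tank, so check that both measurements fit. Send the overflow to drain and collect reagent waste separately.

Your shopping list is:

- Opaque polyethylene tubing of 6 mm bore, up to 150 m including returns, plus a few metres of 2 to 3 mm for branches.
- Six saltwater pumps and a spare, each delivering 1 to 2 L/min after lift and tubing losses.
- Seven normally closed pinch or isolated diaphragm solenoid valves (one for rinsing) that need no minimum pressure, plus a spare.
- Plastic intake screens of about 0.5 mm, tees, quick disconnects and twelve manual valves.
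- A 50 mL cup, a plastic filter holder and 0.45 µm filters.
- A relay controller, power supply and ground fault protection.

The solenoids and filters may need ordering. Avoid brass, copper and galvanised parts, which can harm shrimp, and check inside pumps and valves too. Don't be tempted by copper mesh against the biofilm, since leached copper can suppress the Griess colour and make the tanks read low while your standards still pass.

Set the intakes at mid-depth, away from aerators, and throttle the returns slightly to drive the branches. Each week, disconnect the loops from the tanks and analyser, circulate 200 mg/L chlorine for 30 minutes, and rinse until chlorine tests negative. Then compare each line with a grab sample.

If six pumps cost too much, one peristaltic pump after the valves works, provided you flush at least three line volumes. That discards about 12 L daily from the furthest tank.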